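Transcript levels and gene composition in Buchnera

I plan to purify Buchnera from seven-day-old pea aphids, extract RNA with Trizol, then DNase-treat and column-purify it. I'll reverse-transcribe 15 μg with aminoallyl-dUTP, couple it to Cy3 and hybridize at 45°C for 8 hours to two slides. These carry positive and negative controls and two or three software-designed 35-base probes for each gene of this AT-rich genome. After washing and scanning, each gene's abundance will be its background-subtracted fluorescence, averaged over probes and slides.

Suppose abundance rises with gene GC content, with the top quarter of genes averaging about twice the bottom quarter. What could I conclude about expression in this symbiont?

If I imagine this conclusion turning out wrong despite clean controls, where would the error have entered? The negative spots would show low background, the positive spots would show that labelling and hybridization worked, and the slides would agree. None of that tells me whether equal amounts of two transcripts give equal brightness, which is what comparing genes requires.

That takes me back to hybridization. Buchnera is only about 26% GC, and its most AT-rich genes offer few stable 35-base targets. Three or four extra GC pairs raise a probe's melting temperature by roughly 4°C, which can substantially change how much cDNA binds and survives washing. Design software can narrow the spread, but at fixed length it is limited by the available sequence. Averaging two or three probes won't remove a bias they share. I need only a twofold difference in capture to explain the whole result, and that is quite plausible here.

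Could labelling do it too? Aminoallyl-dUTP puts more dye into cDNA from A-rich transcripts, so it should tend to brighten the low-GC genes. That runs against the trend, but I have no reason to think it cancels the affinity effect.

A real relationship is also plausible, since conserved, heavily expressed genes such as those for chaperones and ribosomal proteins tend to resist the drift towards AT. Unfortunately, biology and probe affinity predict the same direction.

So I could conclude that GC-richer genes give brighter spots, but not that they are more highly expressed, let alone twofold. I would hybridize similarly labelled Buchnera genomic DNA, in which chromosomal genes are nearly equimolar, and normalize each probe to it, treating plasmid genes separately. A similar slope in the DNA would point to an artefact. Any trend remaining in the RNA-to-DNA ratios, checked by calibrated RT-qPCR on genes across the GC range, would support a real expression difference.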